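A few hours of caffeine can toughen a film of dental bacteria, probably by inducing a protein that ties cells to their matrix. Sonication that scatters an untreated film now leaves lumps. Each lump should grow into just one colony, so we would expect to undercount survivors. Dispersal proved under one condition needn't hold under the one we measure.

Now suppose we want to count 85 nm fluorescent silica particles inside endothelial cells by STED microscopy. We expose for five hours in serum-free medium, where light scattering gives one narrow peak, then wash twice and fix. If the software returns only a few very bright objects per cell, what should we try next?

Again, we have established separateness in one place and done our counting in another. Anything that joins up in between gets scored once. Our cuvette corresponds to the untreated film, and our bright spot to the colony, so we could report few particles where there are a great many.

On lung epithelial cells, silica that looks well dispersed without serum can form micrometre-sized agglomerates. These saturate the detector and leave no dips in brightness for the software to split, while turning down the laser loses the single particles. We should suspect the same on endothelium. But whereas the biofilm calls for longer sonication, sonicating our stock cannot break clumps that have yet to form.

So change the exposure medium. Dilute the stock freshly to about 50 µg/mL in medium with 10% fetal bovine serum, whose proteins probably coat the particles and reduce sticking. Then judge dispersion on a pilot coverslip of exposed cells. You should see discrete spots without large surface clumps. If clumps remain, lower the dose.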